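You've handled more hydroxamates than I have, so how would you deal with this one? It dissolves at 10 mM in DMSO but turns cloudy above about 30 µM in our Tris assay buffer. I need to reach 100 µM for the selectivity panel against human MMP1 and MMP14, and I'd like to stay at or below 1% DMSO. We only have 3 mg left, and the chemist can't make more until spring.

I'd first ask whether you need 100 µM. If your target IC50 is 200 nM or lower, no inhibition at 20 µM already shows at least 100-fold selectivity, and reporting "IC50 above 20 µM, limited by solubility" is perfectly respectable.

If 100 µM is required, add 1 µL of stock directly to 99 µL of warm buffer containing 0.05% Brij-35, mixing immediately. Make all serial dilutions in DMSO, since aqueous intermediates encourage precipitation. If it still clouds, try hydroxypropyl-beta-cyclodextrin at 0.5, 1 and 2%. Both additives can sequester compound, so confirm that the IC50 against your main target and the uninhibited MMP1 and MMP14 rates hold steady. I'd avoid raising the pH, which changes enzyme behaviour too, or adding BSA, which binds the compound.

Leave each trial for the full assay duration, then spin it and measure the supernatant by UV or HPLC, because a clear solution can still contain aggregates. If nothing works, report the highest verified soluble concentration.

Material shouldn't limit you. Assuming a molecular weight near 400, 3 mg makes 750 µL of stock, and the trials and panel should take under 50 µL. Dissolve only what you need, freeze it in small aliquots, and keep the rest dry at -20°C, since hydroxamates can hydrolyse in wet DMSO.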